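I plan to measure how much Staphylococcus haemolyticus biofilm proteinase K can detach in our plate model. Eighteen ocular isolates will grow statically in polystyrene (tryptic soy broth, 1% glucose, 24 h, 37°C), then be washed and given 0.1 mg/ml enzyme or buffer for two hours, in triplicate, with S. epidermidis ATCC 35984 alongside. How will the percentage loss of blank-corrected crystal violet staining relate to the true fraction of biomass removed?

The percentage loss of staining should track the fraction of biomass removed reasonably well, as an approximate measure.

Crystal violet binds both cells and matrix, so material that detaches and washes away takes its share of the signal with it. Dye binding varies among isolates, but comparing each with its own buffer wells largely cancels that, along with losses from soaking and washing. Digesting matrix protein could remove some staining without releasing cells, but that protein is biomass too.

Calculate 100 × (1 − treated/buffer) from the blank-corrected readings, diluting any dye extracts above the reader's linear range. Percentages will be least precise for weak biofilm formers that read close to the blank.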